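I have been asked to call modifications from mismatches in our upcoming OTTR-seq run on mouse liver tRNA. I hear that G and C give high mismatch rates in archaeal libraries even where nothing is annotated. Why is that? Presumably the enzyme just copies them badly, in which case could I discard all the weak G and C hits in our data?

I should separate the observation from my explanation. Those archaeal G and C positions do run above A and U, often topping 5% and passing a test tailored to their base. Inherent error is my best guess at why, but modifications missing from the annotation may contribute. Discarding every weak hit would assume too much, while accepting everything over 5% would invite false calls. A tiny p-value cannot distinguish the two explanations, as either gives significance with enough reads.

I also need to see whether our mouse libraries share the pattern. I'll test mature tRNA sites by beta model against the upper quartile of rates for their base, with unmodified transcripts carried through the same preparation. Then I'll work out, per base, what fraction of control positions are significant and exceed 5%.

If all four backgrounds are well below that, 5% stays. If G and C stand out, I'll initially demand more than 10% there and 5% at A and U, with adjusted p below 0.05. The weaker significant hits will go into a candidate table.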